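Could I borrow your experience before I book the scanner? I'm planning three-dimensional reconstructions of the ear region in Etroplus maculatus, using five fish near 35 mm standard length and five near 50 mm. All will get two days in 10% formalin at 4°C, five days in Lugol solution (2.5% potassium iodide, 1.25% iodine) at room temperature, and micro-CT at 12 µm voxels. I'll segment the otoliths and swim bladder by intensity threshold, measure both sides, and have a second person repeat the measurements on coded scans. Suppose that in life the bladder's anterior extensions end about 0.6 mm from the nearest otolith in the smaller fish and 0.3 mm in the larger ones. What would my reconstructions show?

Micro-CT separates materials by how strongly they absorb X-rays. Otoliths are dense aragonite and come out bright, iodine brings up the soft tissues, including the bladder wall, and the gas inside is dark. That gives you a boundary at each end of the gap. At 12 µm, 0.6 mm spans 50 voxels and 0.3 mm spans 25, so misplacing an edge by a voxel or two costs you little.

I do pause at the formalin, since it can be acidic if unbuffered, and acid attacks calcium carbonate. But to erase your difference, it would have to strip about 300 µm more from the larger fish's otoliths than from the smaller ones'. That is a substantial part of an otolith, and the sort of damage I'd associate with prolonged storage. Two days at 4°C should cause superficial etching at most, and both groups get the same treatment. Lugol will shrink the soft tissue somewhat, but even a rough allowance of 10% shifts these gaps by only 30–60 µm.

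So your reconstructions should show well-defined otoliths, with the anterior extensions ending roughly 0.6 mm away in the 35 mm fish and roughly 0.3 mm away in the 50 mm fish. Average left and right to give five values per group. The closer approach in the larger fish should be clear to both observers, so go ahead and book the scanner.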